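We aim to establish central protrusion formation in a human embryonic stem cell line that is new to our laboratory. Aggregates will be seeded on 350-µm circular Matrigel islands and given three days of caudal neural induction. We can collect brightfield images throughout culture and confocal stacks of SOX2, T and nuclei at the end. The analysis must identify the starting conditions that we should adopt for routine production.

Most people would first grow uniform, full discs and select the condition with the cleanest SOX2 center and T edge. However, islands induced when full mostly form domes, and those domes usually carry the same marker pattern. We will therefore treat coverage at induction as the main variable and shape as the deciding outcome.

1. We will seed separate wells with different amounts of aggregates, aiming for roughly 50%, 70% and 90% coverage and a confluent control. We will repeat this with independent seedings.
2. We will feed the next morning and image that afternoon, immediately before induction. Coverage equals cell-covered area divided by island area, which is about 96,200 µm². In the three test conditions, most islands must be at least about half covered and retain bare matrix. Any test condition that has filled will be reseeded with fewer cells.
3. All wells will receive 10 µM SB431542 and 3 µM CHIR99021 for three days, with daily medium changes.
4. We will classify day-three shapes from confocal side views, with the condition and marker channels hidden. A protrusion is a localized elevation above a flat base, and a dome spans the colony. Other shapes will be listed separately.
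5. For each well, we will divide protruding colonies by all colonies scored and measure protrusion height above the base. Independent seedings will serve as replicates.
6. We will score SOX2 and T afterward. A correctly patterned dome will still count as having no protrusion.
7. We will choose the coverage by protrusion frequency and height. More cells tend to give longer protrusions as long as the island remains subconfluent, so we will favor a denser start only if frequency holds up.

The evidence for the density effect is largely qualitative and comes mainly from one line. Our confluent control will show how strongly it applies to ours. This analysis will not determine whether domes can become organoids.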